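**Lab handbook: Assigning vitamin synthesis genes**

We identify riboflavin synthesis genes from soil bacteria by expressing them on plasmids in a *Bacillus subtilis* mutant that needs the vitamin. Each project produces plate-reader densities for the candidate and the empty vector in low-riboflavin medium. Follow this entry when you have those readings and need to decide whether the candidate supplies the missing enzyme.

1. Compare empty vector with plasmid-free and inactive-insert cultures, because a harmful vector can fake rescue. In *E. coli* GR536, pBAD30 promotes ϕ80 prophage lysis, which cloning-site disruption or removing host resistance cassettes reduces. Whether our strain behaves similarly needs testing.
2. Plot six-minute OD600 readings linearly, because regrowth hides early dips below about 0.25.
3. Spot supernatant dilutions from any stall onto a sensitive lawn, because plaques reveal phage.
4. Replace a failing control, and require the candidate to outgrow healthy controls specifically in low riboflavin, because general improvement does not show complementation.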